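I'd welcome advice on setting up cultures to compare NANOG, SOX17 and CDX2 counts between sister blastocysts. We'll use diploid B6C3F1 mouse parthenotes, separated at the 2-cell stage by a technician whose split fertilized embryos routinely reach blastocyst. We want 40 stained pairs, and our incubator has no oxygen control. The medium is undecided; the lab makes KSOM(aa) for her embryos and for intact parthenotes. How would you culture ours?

Most people would fear damage during separation, but your technician's record makes that an unlikely obstacle.

The gap is that your material belongs to two familiar categories at once, and all your experience concerns one category or the other. Tolerance of two interventions, tested singly, need not carry over to their joint use. Here it would be natural to adopt the house medium because it handles parthenogenesis and handles splitting, and then to find too few complete pairs to stain.

That can indeed happen with split mouse parthenotes in homemade KSOM(aa) at atmospheric oxygen. The finding is unexplained and rests on one laboratory's work, but it means that neither of your existing groups can supply a planning figure.

I would buy SAGE 1-Step and one other single-step human IVF medium, such as GM501. Split within five hours of first cleavage, and give each blastomere 75 µL in a round-bottomed 96-well plate. Culture for 72 hours at 37°C in 6% CO₂ in air, with no oil and no feeding.

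Try roughly 25 split parthenotes per medium from shared activation batches, with intact parthenotes and fertilized halves alongside. If only the parthenote halves fail, try another medium before questioning her technique. Fix your oocyte numbers only once you know what fraction of parthenote pairs gives two blastocysts in the medium you select.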